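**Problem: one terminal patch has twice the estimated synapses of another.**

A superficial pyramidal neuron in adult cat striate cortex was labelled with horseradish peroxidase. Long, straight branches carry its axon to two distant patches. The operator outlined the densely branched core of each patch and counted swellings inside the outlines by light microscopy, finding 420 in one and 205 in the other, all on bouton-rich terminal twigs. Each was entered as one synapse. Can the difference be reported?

Numbers like these arise when an axon gives one patch more terminal branches, or more closely spaced boutons, than another. The label reveals the boutons as swellings, and within the clusters of these cells almost every one makes a synapse.

**Possible cause considered.** Swelling counts do mislead when they take in the straight stretches between patches. Only about half the swellings there are synaptic, the remainder having mitochondria but no vesicles, and that part of a count is multiplied by about 0.55. Here, every counted swelling lay on a terminal twig inside a patch. The connecting branches contributed nothing to either figure, so they cannot explain the gap.

**Action.** Keep the one-to-one conversion and report approximately 420 and 205 synapses. As with any comparison of tracings, confirm that both patches are well filled, that no sections are missing, and that the same size threshold and outlining rule were used. Describe the values as light-microscope estimates for the outlined cores. If those routine checks are satisfactory, the twofold difference stands.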